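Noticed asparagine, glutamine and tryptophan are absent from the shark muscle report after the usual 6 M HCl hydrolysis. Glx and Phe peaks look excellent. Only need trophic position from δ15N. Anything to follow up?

No, those absences are expected. Acid hydrolysis converts asparagine to aspartic acid and glutamine to glutamic acid, reported as Asx and Glx, and largely destroys tryptophan. The standard trophic position calculation needs only Glx and Phe, so go ahead.

Do choose your trophic discrimination factor carefully. The conventional equation is TP = (δ15N Glx − δ15N Phe − 3.4)/7.6 + 1, but 7.6‰ often underestimates trophic position in sharks. Use a published value for a comparable elasmobranch, or an equation with separate factors for lower and upper trophic steps, and report how much that choice shifts the result.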